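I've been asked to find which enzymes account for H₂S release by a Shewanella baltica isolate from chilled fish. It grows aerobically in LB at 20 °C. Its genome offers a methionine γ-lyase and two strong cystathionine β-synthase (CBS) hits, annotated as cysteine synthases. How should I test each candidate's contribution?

An inhibitor would be quickest, but I'd be borrowing its specificity from other organisms, and anything else it touched would be counted under its label. JNJ303 prolongs zebrafish cardiac action potentials while barely blocking its nominal potassium channel, probably through another target.

My CBS hits probably consume sulfide, and they share the cofactor attacked by the CBS inhibitor aminooxyacetate (AOAA). Blocking them while the lyase runs could give me a negative "contribution".

In S. oneidensis, both 50 μM AOAA and cysK deletion raise H₂S even in LB, the drug most likely by stopping CysK's sulfide consumption. For my isolate that is only a suspicion. I'll delete and complement each candidate, measure by methylene blue, and normalize to density. If both AOAA and cysK deletion raise release, I'll call CysK a sink, and check that AOAA adds little in the mutant.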